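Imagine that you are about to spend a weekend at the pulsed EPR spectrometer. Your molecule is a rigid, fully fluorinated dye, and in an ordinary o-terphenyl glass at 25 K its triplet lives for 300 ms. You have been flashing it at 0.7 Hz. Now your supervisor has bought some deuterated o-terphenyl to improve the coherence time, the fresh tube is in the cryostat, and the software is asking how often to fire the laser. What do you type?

Type 0.5 Hz or less, and make a new lifetime measurement your first job. You may object that the dye hasn't changed and hasn't a single hydrogen. But it decays at only about three per second, and the surrounding glass can supply something like one per second, perhaps through its C–H vibrations. Deuterate the glass and you may lose much of that route.

So pencil in 1.4 times the old lifetime, or 420 ms. To get down to 1% survival, you wait 4.6 lifetimes, nearly two seconds. Your old setting would leave over 3%.

Please treat that factor as a guess, because the evidence is narrow and your host may behave differently. Slow the laser further for the check, and step the detection delay out past five expected lifetimes. You will see the polarization disappear first. Provided that happens much faster than the remaining absorptive signal fades, the tail gives your lifetime. Reset the laser from it, then halve the rate. If the lifetime and signal per shot hold steady, start your weekend run.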